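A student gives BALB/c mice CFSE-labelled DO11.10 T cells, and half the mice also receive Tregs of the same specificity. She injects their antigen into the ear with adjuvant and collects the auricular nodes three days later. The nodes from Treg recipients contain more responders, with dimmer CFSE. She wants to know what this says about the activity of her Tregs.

**1. Have the Tregs failed?**

She cannot tell. Antigen-specific Tregs appear to keep divided responders in the node as well as limit division. Control nodes lose their divided cells to the circulation, so an early comparison can point the wrong way.

**2. What should she collect next?**

She needs auricular nodes, spleen, ear and a non-draining node on days 3, 4 and 5, from at least three to five mice per group daily. A responder-only pilot should confirm that this window runs from early division to falling node counts. Each sample needs an absolute responder count excluding Tregs, a CFSE profile, and Annexin V and viability staining.

**3. Which patterns would answer her question?**

Brighter CFSE and fewer responders across sites, without extra death, support suppressed division. A surplus of divided cells in the node alongside a shortage in spleen and ear suggests retention. Evidence for retention is indirect and comes from one infection model, so she should look for that distribution in her own mice.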